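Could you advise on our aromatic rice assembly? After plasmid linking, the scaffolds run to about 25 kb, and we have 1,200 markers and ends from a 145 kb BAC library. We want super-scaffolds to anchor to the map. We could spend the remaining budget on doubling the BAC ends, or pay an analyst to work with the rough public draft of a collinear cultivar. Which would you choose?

What stands out is that you have nothing between very short links and very long ones. Long links tell you which pieces lie far apart while saying little about which ones touch, so they tend to produce overlapping chains that never merge.

Your pairs connect about every sixth scaffold. Doubling them supplies more jumps of the same length, and you'd probably still have an oversized assembly whose apparent holes contain sequence that you already own.

I'd pay the analyst. Even dense BAC ends need the local order settled first, and a rough draft can supply it, since it often runs unbroken where yours stops. Have the two assemblies aligned, with an identity cutoff based on their single-copy divergence. Accept joins where unique anchors put your scaffolds in succession on one of theirs, each supported twice, and check collinearity with your markers. Copy the arrangement and estimated gaps, never the sequence. Your existing BAC ends go in after that, followed by the map.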